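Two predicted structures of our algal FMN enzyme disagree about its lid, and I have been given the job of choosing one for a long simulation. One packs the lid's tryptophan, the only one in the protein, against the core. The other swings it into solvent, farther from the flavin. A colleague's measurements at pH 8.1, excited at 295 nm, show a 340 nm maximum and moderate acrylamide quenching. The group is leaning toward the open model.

Spectra like these are built from all the emitters in the cuvette, weighted by brightness. Tyrosine normally stays out at 295 nm because its pKa is about 10.5, but some proteins bring that down to 7-8. At pH 8.1 such a residue would be at least half tyrosinate, which absorbs there and emits at 340-345 nm. A closed lid plus tyrosinate could thus pass for an open lid, and the averaged quenching slope could mislead me either way. I will work in this order.

1. I will remove the tryptophan by mutation and repeat the scan with concentration, pH and settings unchanged. This matters most, since only a nearly silent variant justifies reading the existing data as lid data. If it is silent, I can skip to step 5.
2. Should it emit, I will fit a pKa to its 295 nm absorbance over a pH series, running free tyrosine in parallel. A rise near 8 is suggestive, but contamination, unfolding and FMN changes need eliminating. A difference spectrum will be approximate because mutation can shift the background.
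3. I will then put 7-azatryptophan in the lid. The tryptophan auxotroph gets grown, washed, starved for about 30 minutes and fed the analogue before I induce.
4. I will use 310-320 nm excitation and detection near 380 nm, requiring no band from unlabelled enzyme and normal activity and kinetics from labelled enzyme.
5. I will fit anisotropy to r(t) = r₀exp(−t/θ). A correlation time matching protein tumbling favours the packed lid. One near 1 ns favours the open lid, although movement does not prove exposure.
6. I will obtain E = 1 − τDA/τD from donor lifetimes with and without FMN, then R = R₀(1/E − 1)^(1/6), where R₀ is that pair's half-transfer distance. Enhanced FMN emission provides a check in case stripping the cofactor moves the lid.
7. For a rigid residue I will quote a range, since changing the orientation factor κ² from 2/3 to 0.02 roughly halves R.

If both structures remain compatible, I will recommend simulating both.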